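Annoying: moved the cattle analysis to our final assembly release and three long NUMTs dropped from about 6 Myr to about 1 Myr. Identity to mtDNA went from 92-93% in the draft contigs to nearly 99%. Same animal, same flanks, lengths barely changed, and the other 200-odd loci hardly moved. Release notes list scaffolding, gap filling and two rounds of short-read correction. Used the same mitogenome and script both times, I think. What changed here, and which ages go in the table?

Most likely the short-read correction overwrote those three NUMTs with real mitochondrial sequence, so the draft ages of about 6 Myr are the ones to use, pending a check. Mitochondrial reads vastly outnumber nuclear ones, and if the mitogenome was missing from the polishing reference, they can pile onto NUMTs and outvote the true bases. Long NUMTs are especially vulnerable because reads in their interiors have no flank to anchor them. A changed script or mitogenome should have shifted the other 200 loci too, though running both versions of the three loci together will settle that in minutes.

The quickest test is to align draft, final and mitogenome at each locus. Overwriting gives changes almost entirely towards the animal's own mtDNA, often sparing the ends, along with a huge spike in short-read depth. Then find the same loci by their flanks in several independent cattle assemblies, since any one could have the same fault, and compare identities to the same mitogenome. If they sit near 92-93%, your final release is the outlier. Also check the AGP file or the draft for gaps there, since gap filling could have inserted mitochondrial sequence, although unchanged lengths make that less likely.

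The other real possibility is that the draft was noisy and the correction was right, particularly if it came from uncorrected CLR or older Nanopore reads. In that case, the draft differences will be mostly small indels and the flanks will have changed at a similar rate. Real divergence will be mostly substitutions, especially transitions.

For the table, take long reads anchored in unique nuclear flanks, build a consensus for each locus and date that, excluding indels. Residual draft errors may bring the ages down a little. If you can't get the reads, use a sequence that other long-read cattle assemblies agree on, or Sanger sequence flank-anchored PCR products. Presence at the same site in water buffalo would also rule out 1 Myr.

Footnote the sequence source for these three, mark any you can't corroborate as unverified, and screen the other loci for smaller shifts towards mtDNA. If overwriting is confirmed, send the coordinates to the assembly team, who can repolish from the draft with the mitogenome included as a decoy.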